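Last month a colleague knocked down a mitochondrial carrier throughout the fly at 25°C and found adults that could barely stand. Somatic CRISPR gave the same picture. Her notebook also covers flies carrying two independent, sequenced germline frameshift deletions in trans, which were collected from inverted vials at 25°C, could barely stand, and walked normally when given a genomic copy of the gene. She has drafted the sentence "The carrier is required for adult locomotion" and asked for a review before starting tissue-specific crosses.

Her sentence can stand. Matching RNAi and somatic CRISPR results deserve suspicion when they are the only support for a generic defect such as immobility. Each reagent can sicken flies through its own side effects, so the two can agree even though an animal lacking the gene would be fine.

Here the animal lacking the gene has already been examined. The trans-heterozygous deletion flies carry no hairpin or active editing system, yet they show the same defect at the same temperature. Using independent alleles makes a shared background mutation unlikely, and restoration of walking by the genomic copy ties the defect to the carrier.

There is no reason to run the reagents in the null background. That experiment distinguishes artifacts from compensation when nulls look normal, and hers do not.

She should lead with the deletions and rescue, present the knockdown and somatic editing as supporting evidence, and start the tissue-specific crosses with the usual driver-only and hairpin-only controls.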